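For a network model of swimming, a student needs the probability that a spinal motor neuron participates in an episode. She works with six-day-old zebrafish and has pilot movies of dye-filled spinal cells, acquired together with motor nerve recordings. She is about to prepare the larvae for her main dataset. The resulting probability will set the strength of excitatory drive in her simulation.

Suppose the field contains M motor neurons, of which a fraction c loads, plus K other labeled cells. If their participation probabilities are p and q, and loading is independent of activity, the observed active fraction is

A = (cMp + Kq)/(cM + K).

Writing e = K/(cM + K) gives A − p = e(q − p). The bias is therefore at most e. Because interneurons can also fire during swims, activity cannot identify the intruders. The preparation must keep c high and K low.

Motor axons reach into muscle and are thought to collect dye there, whereas interneurons remain inside the cord. Dissecting muscle could thus lower c and raise K. It follows that she should anesthetize, take off only the midbody skin on each side, and give intact muscle one full hour in 50 µg/mL Calcium Green-1 AM, in darkness, before washing.

Expect c above roughly 0.8 and e near 0.05, with little sensory contribution, so A approximates p. These values rest on scant proxy-dye evidence. She can estimate both with Rhod-2 AM in a motor neuron GFP line.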